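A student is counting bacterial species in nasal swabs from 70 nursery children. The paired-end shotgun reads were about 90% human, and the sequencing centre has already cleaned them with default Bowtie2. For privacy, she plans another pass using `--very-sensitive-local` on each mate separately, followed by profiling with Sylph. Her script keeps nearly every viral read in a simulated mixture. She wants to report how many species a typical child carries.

**1. What would a hasty report get wrong?**

It would present the count as a property of the children, when her extra pass could cut it by about two-thirds, even after earlier cleaning. Local alignment accepts short matches and may discard the few reads supporting scarce bacteria. It may also remove human reads behind false species calls. Neither count is established as correct.

**2. Would her simulation, plus a small Bray-Curtis change, rule this out?**

No. Keeping simulated viral reads does not test bacterial detection in real swabs. Bray-Curtis dissimilarity mostly reflects abundant species, so it barely moves when rare ones vanish.

**3. What should she do?**

She should filter the real reads against T2-CHM13's complete human assembly both ways, using default end-to-end alignment and her stricter settings, and keep only pairs with both mates surviving. After identical profiling, she should calculate each child's loss as 1 − (sensitive count / default count) and report both counts. Evidence for the size of the drop is limited to nasal data and Sylph, so her own measurement should guide her.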